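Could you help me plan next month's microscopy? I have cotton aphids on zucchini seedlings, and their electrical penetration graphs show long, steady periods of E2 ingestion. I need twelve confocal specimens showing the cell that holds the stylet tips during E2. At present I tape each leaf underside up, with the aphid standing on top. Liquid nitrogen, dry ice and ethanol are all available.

Turn the leaf over so that the aphid is suspended below, and deliver the nitrogen to the face above it. In your present arrangement, the liquid would strike the insect and probably wash it away, stylets included.

Use a rotating holder with an access hole, and fix the gold wire to a contact on it. Once the aphid has a grip, invert gently and make sure the signal persists. Pour during E2 with the recorder running, then heap on powdered dry ice at once.

Cut the leaf into 95% ethanol at −78.5 °C. Wait at least two days, give it at least another at −20 °C, and let it warm in a foam box. Inspect every underside, because bodies usually snap off and leave stylets behind. Dissect from the top through the xylem to the phloem before trimming to about 50 mm² for staining.

Schedule 24 to 36 freezes plus spares for dissection, since half to two thirds will lack stylets. The approach rests on experience with melon, so try a few zucchini leaves first.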